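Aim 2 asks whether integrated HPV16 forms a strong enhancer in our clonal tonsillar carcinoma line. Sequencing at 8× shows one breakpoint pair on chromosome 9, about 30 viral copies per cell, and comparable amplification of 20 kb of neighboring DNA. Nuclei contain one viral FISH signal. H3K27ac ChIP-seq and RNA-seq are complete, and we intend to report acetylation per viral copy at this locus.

The denominator must be established first. Using 30 would assume that no virus-only array exists, yet such an array has only two host junctions and can escape shallow sequencing, nuclear FISH and depth comparisons together.

DNA from the ChIP passage will be blotted with a viral probe after noncutting and single-cutting digests. The first will test for episomes. The second will separate predicted junction bands from the 7.9 kb band produced by episomes or head-to-tail repeats. The locus will be credited with 30 × (junction signal / total signal) copies.

Combed DNA will then be hybridized with differently colored viral and chromosome 9 probes. Roughly a hundred virus-bearing fibers will be classified, including purely viral ones, and the longest alternating arrays will be compared with the blot estimate.

Enhancer claims will rely on junction-spanning and flanking fragments. Viral ChIP/input will be presented only as an average across arrays, because silent copies elsewhere would lower it. Fusion RNA will be compared with total E6/E7 RNA to assess this locus's contribution to expression.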